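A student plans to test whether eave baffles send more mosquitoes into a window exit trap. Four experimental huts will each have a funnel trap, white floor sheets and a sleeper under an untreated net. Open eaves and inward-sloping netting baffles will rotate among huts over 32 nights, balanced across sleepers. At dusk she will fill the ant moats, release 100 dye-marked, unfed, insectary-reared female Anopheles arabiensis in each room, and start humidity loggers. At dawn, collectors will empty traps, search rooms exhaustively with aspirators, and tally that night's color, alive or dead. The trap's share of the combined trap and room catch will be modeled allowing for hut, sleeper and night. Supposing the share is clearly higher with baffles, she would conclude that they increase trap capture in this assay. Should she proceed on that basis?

The trap's share could rise without the trap catching more mosquitoes if the room catch shrank for some other reason. The important mosquitoes are therefore those never counted, since rotating huts and sleepers cannot balance a loss caused by the treatment itself.

Escape through the eaves is the obvious loss. Anopheles arabiensis readily leaves houses, and inward-sloping baffles should obstruct that route, so the denominator will probably differ between treatments. The direction matters, however. As an illustration, open eaves might leave 30 mosquitoes in the trap and 20 in the room, with 50 escaping, giving a share of 60 percent. If baffles merely kept 40 of those escapees in the room, the share would fall to 33 percent. Retention alone would thus work against the supposed result. If baffles retain at least as many mosquitoes and also raise the share, the number trapped must have risen.

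A false positive would require fewer mosquitoes to be recovered with baffles than with open eaves. Some could hide in the netting or die and be scavenged, but these extra losses would have to outweigh all the escapes prevented. Exhaustive searches, white sheets, filled moats and the counting of dead mosquitoes make that unlikely. With exactly 100 released each time, such a shortfall would also be plain in her tallies.

Wild entrants and survivors from earlier releases should not distort the result, because only that night's color is counted. Dye and insectary rearing may alter behavior, but they apply to both treatments, and the claim is confined to this assay. Baffles might also redirect airflow or host odor, although that would be part of how they work.

She should proceed as planned. The remaining risk is mainly that the share understates or hides a benefit, which would matter for a null or negative result. Given a clearly higher share, it is very likely that baffles increase trap capture in this assay.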